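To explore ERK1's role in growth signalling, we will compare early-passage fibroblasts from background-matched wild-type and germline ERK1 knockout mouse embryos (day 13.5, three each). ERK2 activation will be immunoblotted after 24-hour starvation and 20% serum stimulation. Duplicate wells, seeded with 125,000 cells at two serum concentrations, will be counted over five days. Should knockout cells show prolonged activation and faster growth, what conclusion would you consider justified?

The comparison depends on whether the cultures differ in anything important besides ERK1. Matching the background and embryonic age, and using early passages, removes the main alternatives of strain differences, senescence and immortalisation.

One remaining difference is that knockout cells developed without ERK1 and may have adapted, for example by making more ERK2. To overturn the result, adaptation would have to produce both phenotypes while ERK1 itself had no restraining influence. That is possible, but there is a simpler explanation, because ERK1 and ERK2 share MEK and engage the same negative feedback, so removing one can readily increase activation of the other. Any adaptation would also remain a consequence of ERK1 loss, so it limits claims about mechanism without invalidating the comparison. Total ERK2 on the same blots will show whether its abundance has changed.

Blot normalisation is a place where an error might fail to cancel. Dividing phospho-ERK2 by combined ERK1 and ERK2 would inflate the knockout values because its denominator lacks a band. However, this would scale every time point equally, so it could exaggerate amplitude but could not create slower decay relative to the peak. It would not affect cell counts either. Normalising to the ERK2 band alone avoids it.

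If the differences hold across the embryos, the justified conclusion is that ERK1 is dispensable for proliferation in these fibroblasts, and that its loss prolongs serum-induced ERK2 activation and increases population growth. This supports a net restraining role for ERK1 under these conditions. It does not yet show that prolonged ERK2 activity causes the faster growth, that competition for MEK is responsible, or that the two kinases have intrinsically different functions. Acute ERK1 depletion, re-expression and partial ERK2 reduction would address those further claims.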